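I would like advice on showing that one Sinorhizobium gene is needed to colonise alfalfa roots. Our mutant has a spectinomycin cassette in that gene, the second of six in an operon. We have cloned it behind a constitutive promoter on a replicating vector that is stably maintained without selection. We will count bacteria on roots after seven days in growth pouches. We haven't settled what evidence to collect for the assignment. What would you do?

Plasmid loss is the usual fear in plant experiments, but your stable vector takes care of it.

Look instead at the overlap between what you are adding and what is already there. A cell can splice together two copies of a sequence, so something introduced as a separate spare part may end up rebuilding the original. Your cassette may silence four downstream genes. One crossover past the cassette would set your constitutive promoter in front of them, and two crossovers could remove the cassette entirely. If colonisation depends on those four, you would name the wrong gene.

Being able to replicate doesn't stop a one-gene plasmid from restoring downstream expression, and it can do so in every clone from independent transformations. That is attributed to recombination on limited evidence, so treat it as something to test in Sinorhizobium.

Grow wild type, mutant, empty-vector and complemented strains on roots, and use the same material for counts and for RT-qPCR of downstream genes. In the complemented bacteria, run PCR across the predicted vector-to-chromosome junction, and amplify the locus with primers outside the cloned region. Neither spectinomycin resistance nor recovery of free plasmid excludes integration. Restored colonisation with silent downstream genes would show that your gene suffices for rescue. If they are active again, give the mutant only the downstream genes, verify their expression, and see whether they restore colonisation.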